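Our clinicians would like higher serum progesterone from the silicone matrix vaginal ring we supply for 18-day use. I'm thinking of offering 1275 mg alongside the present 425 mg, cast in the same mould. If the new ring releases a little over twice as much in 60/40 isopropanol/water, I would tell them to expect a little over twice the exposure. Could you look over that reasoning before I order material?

Expect about the same exposure from both. With silicone rings of one size worn for that long, progesterone release is nearly flat from 375 to 1500 mg, even though the solvent test shows about a threefold rise.

Make only a pilot batch. Have a few rings of each strength worn for the full 18 days, assay the leftover drug, and subtract it from the starting content. Confirm that neither is close to empty, then set the ratio of released amounts beside your solvent ratio.

A worn ratio near one means each strength needs its own calibration. Fit its solvent curve with P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where the burst P0, fast pool A and slow pool B sum to the loading. Divide both rates by (1 + γ), tune γ to match mean worn release, and put the resulting curve into a population serum model. If the ratio lands partway, add a third strength as well. Only matching ratios would justify your scaling.

Keep the solvent test for batch control, and hold the large order until the worn rings are assayed.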